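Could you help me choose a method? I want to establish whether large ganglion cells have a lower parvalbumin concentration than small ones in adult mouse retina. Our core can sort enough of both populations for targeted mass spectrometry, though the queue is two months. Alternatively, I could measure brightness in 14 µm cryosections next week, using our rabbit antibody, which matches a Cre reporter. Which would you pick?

Your quicker option asks a single binding reagent to report equally well from two different cellular environments. Validation by labeling pattern doesn't promise that. A reagent can find every positive cell and still detect a smaller share of its target in one type, so that a difference in detection passes for a difference in amount.

Your cells are a known example. Large ganglion cells can be faint with a rabbit parvalbumin antibody and strong with a chicken one in the same tissue, even though both agree with the reporter. This rests on one antibody pair, with no established cause or verdict on which is faithful. Still, your sections could support your hypothesis in every mouse purely because of the vial you bought.

I would join the queue, since mass spectrometry doesn't depend on antibody binding. Express parvalbumin relative to total protein, so that large cells don't score higher just for being large.

If you stain while you wait, treat brightness as expression only once an independent antibody confirms it. Add one from another host, preferably to a different epitope, on the same sections. Titrate both, run each alone to detect competition, and swap the fluorophores. Outline cells with a separate marker and compare large with small in each channel, using mice as replicates. Look for the same direction and a discrepancy much smaller than the effect. Should the channels conflict, favor neither until the core's results arrive.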